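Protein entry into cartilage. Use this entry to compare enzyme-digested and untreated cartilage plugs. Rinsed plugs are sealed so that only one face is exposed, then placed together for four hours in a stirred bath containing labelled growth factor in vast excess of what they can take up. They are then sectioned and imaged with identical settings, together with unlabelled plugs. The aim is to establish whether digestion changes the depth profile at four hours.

A hasty report blaming a weaker profile on an exhausted source would dismiss a real tissue effect. That concern applies to small, separate sources, such as soaked beads, which tissues can deplete unequally.

1. Compare the endpoint directly, because every plug draws on the same abundant, stirred supply.
2. Average intensity in 10 µm depth bands and subtract matching unlabelled-plug values to remove autofluorescence.
3. Use one shared scale to preserve differences in amount.
4. Attribute area and slope differences to the cartilage, since exposure was equal.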